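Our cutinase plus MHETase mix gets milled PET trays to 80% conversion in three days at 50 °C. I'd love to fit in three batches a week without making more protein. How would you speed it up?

I'd raise the temperature, provided your cutinase is a thermostable one such as LCC or HiC. At 65 °C, PET chains are more mobile and digestion is often several times faster. Stay below 70 °C to limit crystallization, and save the MHETase for a few hours at the end, after cooling.

If the cutinase can't take the heat, mill cold to below about 300 µm for more surface area. Either way, hold the pH at 8 and exclude opaque ovenproof trays, which are too crystalline.

You need about 48 hours per batch, so compare small digests at 50, 60 and 65 °C over that period. Use two thirds of your usual dose, which stretches two batches' protein across three. Check your current batch on day two as well, since it may already be near 80%.

MHETase can slow early digestion, while relieving MHET inhibition pays off late. This varies between systems, so also compare 48-hour conversion, counting MHET, with full, one-third and no MHETase at 50 °C and your usual solids loading.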